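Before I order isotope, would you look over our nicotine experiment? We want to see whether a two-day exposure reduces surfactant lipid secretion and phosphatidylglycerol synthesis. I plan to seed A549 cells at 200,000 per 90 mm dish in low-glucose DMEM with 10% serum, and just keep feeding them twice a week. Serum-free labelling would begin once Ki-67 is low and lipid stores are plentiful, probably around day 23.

Your cue to begin, low Ki-67 with abundant stored lipid, selects cultures long past their best. In this system, secretion per milligram of protein is strongest around day 7. By your day 25 harvest, phosphatidylglycerol synthesis would be nearly absent and many cells dying, leaving nicotine little to reduce.

Go by days since seeding. On day 5, add nicotine or vehicle in serum-free DMEM with 0.5 µCi/mL carbon-14 acetate. Keep unlabelled wells for annexin V and propidium iodide staining, as dying cells can spill lipid. Harvest for both measurements on day 7.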